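Certain adenine-requiring yeast turn red as their adenine runs out. Only around then does a bacterial protease installed in their mitochondria detectably remove tagged proteins, even though its gene is always on. The reason is unknown, but a well-supplemented culture makes the tool look useless.

Sensory neurons offer a second example. A peptide that loosens a sodium channel from its tether reduces current in sensitized cells, but not in quiet ones, probably because sensitization delivers extra channels that depend on tethering. The shared pattern is a real activity that becomes visible only under strain.

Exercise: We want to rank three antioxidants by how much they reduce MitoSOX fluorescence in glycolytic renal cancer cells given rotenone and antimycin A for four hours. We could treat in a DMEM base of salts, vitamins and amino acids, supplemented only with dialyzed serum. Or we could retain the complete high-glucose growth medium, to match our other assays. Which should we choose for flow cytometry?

Solution: One option tests protection in cells that may scarcely need protecting, and a factor that isn't limiting tends to look irrelevant. Complete medium matches the adenine-rich culture and the quiet neuron, while the antioxidants match the protease and peptide. Those examples cannot identify the relevant nutrient. Here it appears to be glucose, probably through its supply of ATP and NADPH. With little induced signal to suppress, all three compounds could seem inactive.

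Choose the first medium. These inhibitors may barely raise MitoSOX in glucose, but in its absence can produce a large increase that deprivation alone does not. Findings differ among laboratories, so before ranking anything, check vehicle against inhibitors with and without glucose. Rinse twice with warm PBS, give 0.5 µM rotenone and 100 µM antimycin for four hours, and stain with 5 µM MitoSOX for 30 minutes. Introduce the antioxidants only once the live-cell median shows a clear rise for them to reduce.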